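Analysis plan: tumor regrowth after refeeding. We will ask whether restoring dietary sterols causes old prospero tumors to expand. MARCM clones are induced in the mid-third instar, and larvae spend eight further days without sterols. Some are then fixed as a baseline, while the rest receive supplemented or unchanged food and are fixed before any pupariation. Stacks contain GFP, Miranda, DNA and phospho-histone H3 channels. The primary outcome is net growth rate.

The green signal in these stacks arises from continued GAL4-driven expression. During prolonged larval life, late-induced tumor neuroblasts become largely inactive, and many lose that signal but stay Miranda-positive. A GFP baseline would be too low, and any return of expression after feeding would be mistaken for new cells.

We will therefore define N as the number of cells per cord in contiguous clusters of supernumerary Miranda-positive neuroblasts, scored blind to GFP. Single neuroblasts at normal positions, mapped in controls matched for age and food, will be excluded.

For each diet, net growth rate will be ln(mean final N / mean baseline N) divided by elapsed days. Mitotic index will be the phospho-histone H3-positive share of the same population.

We will report the GFP-positive share separately for all three groups. An increase in that share without an increase in N will be interpreted as reporter recovery. Whether refeeding restores the label is unknown.

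Because clustering is an unvalidated proxy for lineage, we will require cluster-free uninduced controls and agreement between markers in young clones.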